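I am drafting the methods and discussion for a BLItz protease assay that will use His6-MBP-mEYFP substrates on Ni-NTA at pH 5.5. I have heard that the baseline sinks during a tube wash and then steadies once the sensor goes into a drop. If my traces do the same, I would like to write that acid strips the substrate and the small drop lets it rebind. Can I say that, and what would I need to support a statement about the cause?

These traces come from one sensor passing through two washes in a fixed order. Signal falls moderately in the tube and stops falling in the drop, but the drop wash is also later, shorter and different in shape and volume. Your sentence picks one explanation from a sequence that changes several things together.

Acid may contribute, since His-tag binding to Ni-NTA weakens below about pH 6. Rebinding in the drop is possible. It is also possible that loosely bound protein has already left, and that either vessel would look flat by then.

You can separate the vessel from washing time as follows.

1. Load one sensor with 14 µM substrate for 60 seconds in a 4 µL drop.
2. Pass it through enzyme-free buffer in a 250 µL tube, a 4 µL drop, a fresh tube and a fresh drop, for 60 seconds each.
3. Compare the four slopes, ignoring the jumps at transfers.

If the decline returns in the second tube and stops again in the drop, write that drift depends on the vessel, and measure in drops. Rebinding would remain a suggested mechanism. If the second tube stays flat, write that washing time explains the flattening, and use either vessel. If the drops also decline, report that, subtract a matched blank, and try a pH above 6 if your enzyme tolerates it.

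For the assay itself, keep the whole sequence of loading, 60 seconds in the tube, 30 seconds in a buffer drop, and proteolysis in a drop. Take a buffer blank and an inactive-enzyme control through it, and report your buffer, temperature, shaking speed and run length.

Until you have the four slopes, use this wording, provided that your traces agree: "Signal declined during the tube wash and stabilized during the subsequent drop wash, possibly through rebinding or prior loss of loosely bound substrate. Cleavage was assessed against matched controls."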